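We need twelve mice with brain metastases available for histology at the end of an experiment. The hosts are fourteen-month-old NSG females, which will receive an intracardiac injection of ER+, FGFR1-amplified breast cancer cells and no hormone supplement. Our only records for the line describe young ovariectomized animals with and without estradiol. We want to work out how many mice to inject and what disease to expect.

An observed metastasis rate arises from cells interacting with a host, so it depends on age as well as estrogen. Your records vary only estrogen and cannot supply the rate for old mice. Aged hosts can support brain and body metastases without estradiol, even with their ovaries removed.

To yield a specimen, a mouse must survive to collection, with probability s, and have brain disease given survival, with probability p. Injecting N mice therefore yields N × s × p specimens on average. Setting this equal to k gives N = k/(s × p).

Provisionally, allow for losing a third to aging and for brain disease in four fifths of survivors. Then 12/(0.65 × 0.8) rounds up to 24. This meets the target only on average, so greater assurance requires a binomial calculation.

Survival also depends on tumors elsewhere. Expect extracranial growth in most or all animals, image the body separately, and set systemic humane endpoints, lowering s for any early removals. These rates rest mainly on one line, so refine them in an aged pilot lasting several months.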